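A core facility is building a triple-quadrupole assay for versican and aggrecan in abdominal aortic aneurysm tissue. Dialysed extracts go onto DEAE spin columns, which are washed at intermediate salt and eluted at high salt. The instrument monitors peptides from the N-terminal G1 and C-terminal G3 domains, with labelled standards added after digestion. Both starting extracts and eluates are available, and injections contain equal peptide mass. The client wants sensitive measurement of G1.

**Which sample should give more G1 signal?**

The starting extract should, so use it. Cleaved G1 lacking glycosaminoglycans washes away before the high-salt step.

**Why doesn't removing other proteins compensate?**

Proteoglycans are enriched only about threefold overall. G1 weakens whenever its fractional recovery is below that of total protein, as expected in aneurysms. Standards added afterwards cannot correct this loss.

**How should the facility verify this?**

It should measure eluate/extract for each peptide, since individual losses are not established. Combining domains could let G3 gains cancel G1 losses.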